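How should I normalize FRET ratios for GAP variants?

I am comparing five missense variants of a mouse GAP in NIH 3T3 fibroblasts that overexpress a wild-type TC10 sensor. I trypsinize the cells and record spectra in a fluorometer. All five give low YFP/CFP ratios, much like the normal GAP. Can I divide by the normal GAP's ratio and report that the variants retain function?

You could end up calling a dead variant functional, because those ratios might be just as low with no GAP added. Trypsinization can by itself take a TC10 sensor from almost fully on to baseline. That is known for HEK293T cells, so you need to check whether your fibroblasts do the same.

Measure sensor alone, attached and trypsinized, beside active and inactive mutant sensors treated the same way. Using blank-subtracted YFP/CFP ratios, work out (R − R_inactive)/(R_active − R_inactive). If the suspension scores near zero, no normalization will rescue your spectra.

Provided attached cells score near one, repeat the comparison on coated plates and read the undisturbed monolayers from below at about 48 hours. Excite near 433 nm and divide emission at 527 nm by that at 475 nm. The normal GAP must lower the ratio relative to sensor alone, and an unrelated GAP should leave it unchanged. Then compare the variants across three or more independent transfections. Save low-baseline suspensions for testing GEFs, where you need room for an increase.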